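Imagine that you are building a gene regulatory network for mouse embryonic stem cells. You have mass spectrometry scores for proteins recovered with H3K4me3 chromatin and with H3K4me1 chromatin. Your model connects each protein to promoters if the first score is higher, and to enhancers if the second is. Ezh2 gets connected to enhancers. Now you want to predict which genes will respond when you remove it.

Fix that connection first, or you will predict the wrong targets. These scores reflect the marks on every fragment a protein occupies. Polycomb spreads around repressed promoters, where both marks are similarly scarce, so its scores nearly tie and PRC2 tips misleadingly toward H3K4me1. Divide the H3K4me3 score by the H3K4me1 score to see the margin. Then flag all PRC1 and PRC2 subunits by name, whichever way they lean, and take their targets from ChIP-seq. Those tracks also let you check this pattern, which has had little testing across cell types.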